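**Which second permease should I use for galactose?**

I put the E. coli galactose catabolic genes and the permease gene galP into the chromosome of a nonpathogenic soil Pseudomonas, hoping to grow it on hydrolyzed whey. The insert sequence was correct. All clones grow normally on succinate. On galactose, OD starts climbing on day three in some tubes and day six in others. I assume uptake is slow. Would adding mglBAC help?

**Best answer**

First build a version without galP and compare it with your current strain. Native uptake may suffice, and an imported transporter can do harm. For example, in P. taiwanensis carrying a XylE-containing xylose module, araCBAD supports good arabinose growth, but including araE impairs it, even as one copy under its own promoter.

Your scattered starts suggest mutant takeover, which extra transport may do nothing to fix. Follow independent clones of both versions for up to a week, scoring lag separately from the slope of ln(OD) against time.

Also retest colonies from separate late tubes and sequence the cassette in the quick ones. Repeated stops or frameshifts in a gene argue for dropping it. For missense changes, delete the gene to see whether it is still required. Rebuild the candidate change in the unevolved parent, and trust it when both lag and rate match the isolates.

Labs report mixed outcomes, and galactose may behave differently, so check before blaming GalP. If the version without it cannot grow, try a range of weak transporter expression levels.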